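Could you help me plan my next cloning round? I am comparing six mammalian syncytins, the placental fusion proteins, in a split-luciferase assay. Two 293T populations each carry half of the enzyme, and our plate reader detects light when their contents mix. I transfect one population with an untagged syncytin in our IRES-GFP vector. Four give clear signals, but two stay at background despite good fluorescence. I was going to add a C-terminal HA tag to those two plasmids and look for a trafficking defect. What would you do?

First retest those two without the IRES-GFP and without a tag. The cassette can make a weak, functional fusogen read as negative, and your luciferase can only report fusion that actually happens. Green cells offer little reassurance, since GFP is translated independently of the syncytin. Reduced upstream expression is one possible explanation. The evidence is qualitative and may not extend to syncytins, so test it directly.

1. Move all six untagged coding sequences into the same backbone, with nothing else encoded on the transcript. Base your calls on these. Your four positives already count as fusogens, but they need matching constructs if you want a ranking.

2. Follow transfection with a GFP plasmid in separate wells. If you prefer to co-transfect it, confirm that your weakest positive still fuses.

3. Include empty vector and a known fusogen in every cell line you try. Keep 293T because it transfects well. Cells from the source species are not guaranteed to be permissive, and a negative means nothing where the control fails.

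4. Alongside the luminescence readings, stain nuclei and F-actin and record how frequent and how large the syncytia are. For each fusing construct, measure at least 30 across four wells, using diameter = (first measurement + second measurement) / 2. Compare constructs with Kruskal-Wallis and then Dunn's tests.

5. After that, use the IRES plasmids to assess transcript presence and HA versions to examine protein expression and location. Compare each with its own unmodified counterpart at matched times, such as 18 and 48 hours. Even a short tag can reduce fusion or misdirect a protein, creating the very defect you were looking for. Tolerance in your best syncytin does not clear the tag for the rest.

6. If a protein repeatedly fuses in one format only, describe it as fusogenic with construct-dependent detection. If every format fails, report no detectable fusion under these conditions, and pursue expression and surface delivery.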